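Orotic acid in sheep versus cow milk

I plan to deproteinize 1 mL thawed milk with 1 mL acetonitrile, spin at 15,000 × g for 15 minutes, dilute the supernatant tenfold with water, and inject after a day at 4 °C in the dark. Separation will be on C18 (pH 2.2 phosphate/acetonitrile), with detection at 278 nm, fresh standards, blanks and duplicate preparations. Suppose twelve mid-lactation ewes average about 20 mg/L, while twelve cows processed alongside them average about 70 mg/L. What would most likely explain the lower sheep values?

If this gap were false despite good standards, blanks and duplicates, I would need a loss that happens reproducibly in milk extracts and hits sheep much harder than cows. To turn 70 mg/L into 20, it would have to remove about 70% of the sheep's orotic acid while sparing the cows'.

My first thought is the day in the refrigerator, since fresh standards never experience it. Could orotic acid degrade or crystallise? Its pyrimidine ring is robust, and the extracts are cold, dark and largely stripped of enzymes, so I expect very little breakdown. It is only sparingly soluble, but after twentyfold dilution I have about 1 and 3.5 mg/L, roughly a hundredfold or more below saturation even in the cold. Precipitation would also affect the more concentrated cow extracts first, narrowing the gap. Storage doesn't explain it.

Next I wonder about deproteinisation, which solvent standards also bypass. Sheep milk has more protein and fat, so could its larger pellet carry down the analyte? At milk pH, orotate is a small anion found mainly in the aqueous phase, with little reason to enter fat or bind extensively to casein. Liquid trapped in the pellet reduces the volume I recover without lowering its concentration, and the extra solids would, if anything, concentrate the sheep supernatant slightly. I could imagine recoveries differing by roughly 5 to 10%, which spiking each milk would measure, but that is far short of a 3.5-fold difference.

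I therefore read this as a real species difference: these ewes secrete milk containing less orotic acid, a little under a third of the cows' concentration. That fits cow milk being characteristically rich in it, and most likely reflects differences in mammary synthesis and use of this pyrimidine precursor, although the assay doesn't establish the mechanism. I would keep the preparation and the day's storage as planned.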